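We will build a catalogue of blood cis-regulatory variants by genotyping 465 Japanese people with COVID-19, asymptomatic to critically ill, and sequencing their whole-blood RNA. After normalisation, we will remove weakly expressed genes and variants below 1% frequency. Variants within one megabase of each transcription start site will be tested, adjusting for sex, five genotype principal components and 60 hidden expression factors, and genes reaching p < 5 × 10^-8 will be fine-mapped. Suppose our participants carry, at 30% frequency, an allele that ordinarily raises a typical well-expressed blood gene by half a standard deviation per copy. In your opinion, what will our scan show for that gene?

Your signal starts as a difference in transcription between two alleles, so the first place to lose it is in the patient. COVID-19 induces interferon responses and shifts blood towards neutrophils and away from lymphocytes. That can alter a variant's effect if it acts only in a depleted cell type or a particular activation state. For a typical well-expressed gene, though, both alleles experience the same environment and their relative output is largely preserved. Infection mainly adds variation between people, much of which your hidden factors will absorb.

Next, the RNA passes through extraction and sequencing, where globin transcripts can consume reads and degradation can reduce coverage. These losses are essentially independent of genotype and matter most for weakly expressed genes. Yours should retain ample counts.

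Finally, adjustment could remove some signal. However, 60 expression factors capture patterns shared across many genes, so they are unlikely to track one local variant. They cost some degrees of freedom and usually repay that by reducing noise.

What reaches the test is substantial. At 30% frequency, the allele explains about 2 × 0.3 × 0.7 × 0.5², or 10.5%, of expression variance. With 465 people and your covariates, the expected test statistic is roughly 7, against a threshold of about 5.45. That gives roughly 90% power or better. The effect would need to shrink by about a fifth relative to residual noise to make detection a coin toss, which may happen for some infection-responsive genes but is not the expectation here.

Your scan will most likely show a significant cis association, with the allele raising expression by around half a standard deviation per copy and p very roughly 10^-11 or smaller. The gene should proceed to fine-mapping, where the credible set will probably contain the causal variant along with tightly linked neighbours.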